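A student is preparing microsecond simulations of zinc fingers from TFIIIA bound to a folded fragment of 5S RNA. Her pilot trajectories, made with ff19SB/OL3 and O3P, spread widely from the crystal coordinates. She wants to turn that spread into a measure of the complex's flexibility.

Squared RMSD averages squared atomic displacements, so if a fraction f of atoms unravels, RMSD² = (1 − f)a² + fb², where a and b are the intact and unraveled RMS displacements. Damage therefore mimics flexibility. Her polarizable setup can cause it within hundreds of nanoseconds, so she should inspect loops, termini and zinc sites first.

Production consequently needs fixed-charge water and secured zinc. Because OPC can also break interfaces and RNA folds over microseconds, she should compare ff19SB/OL3/OPC with ff14SB/OL3/SPC/E, following interface and tertiary contacts throughout. Evidence is limited, making that check essential.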